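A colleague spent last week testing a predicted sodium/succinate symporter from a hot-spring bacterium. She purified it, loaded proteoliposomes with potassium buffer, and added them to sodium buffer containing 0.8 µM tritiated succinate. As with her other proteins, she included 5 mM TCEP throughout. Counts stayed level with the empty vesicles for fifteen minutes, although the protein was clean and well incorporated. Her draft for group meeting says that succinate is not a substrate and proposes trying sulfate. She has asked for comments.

The experiment cannot yet exclude succinate, and the recipe should have prompted a warning to expect almost no signal. TCEP has three carboxylates and outnumbered the substrate about 6,000 to one. It is easy to dismiss as oversized, but two flexible arms may satisfy the site while the rest stays in solvent. An abundant additive with the substrate's own binding groups has to be tested before it is trusted.

She should start by checking all her solutions, including the protein stock, for other compounds with at least two acidic groups. Then comes the essential repeat: prepare vesicles without TCEP and assay them without reductant. Should the protein require one, 5 mM β-mercaptoethanol or at most 0.5 mM TCEP is a reasonable first choice.

Next, she should add back TCEP at 0.25, 0.5, 1, 2 and 5 mM, with empty vesicles at each level, and do likewise for any other suspect. Final pH, sodium and potassium must match, particularly if her stock is the acidic hydrochloride. Her working concentration must leave the initial rate intact, as guidance drawn from one transporter may not transfer. A parallel sample with 5 mM mercaptoethanol, plus an active cysteine-free variant if available, will distinguish a redox effect.

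To examine binding, she can melt the protein in about 50 mM sodium with no ligand, with 10 mM neutralised TCEP, and with succinate as a positive control once transport is confirmed. TCEP brightens the CPM dye background, so she needs protein-free blanks and perhaps 8 µg protein per 50 µl. Stabilisation suggests binding without measuring its strength. If it largely disappears in a folded binding-site mutant, the substrate pocket is implicated. Rescue of uptake by extra succinate would support competition.

For now, her slide should say that succinate transport is unresolved pending a repeat without TCEP.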